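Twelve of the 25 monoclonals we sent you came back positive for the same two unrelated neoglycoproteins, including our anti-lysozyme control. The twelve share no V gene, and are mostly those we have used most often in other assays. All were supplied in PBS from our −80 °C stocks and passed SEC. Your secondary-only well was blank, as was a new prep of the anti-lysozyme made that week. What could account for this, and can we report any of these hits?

My best bet is freeze-thaw damage to the heavily used stocks. IgG frozen in plain PBS can gain binding that looks selective on an array while still passing SEC. Don't report these hits as glycan specificities. The old and new anti-lysozyme differ in their history, which points to the preparation, and the blank well clears the secondary.

I would consider three causes, in this order.

1. Repeated thawing has produced a little misfolded or aggregated IgG. PBS can acidify by several pH units as it freezes, and the damaged fraction can bind avidly to particularly sticky conjugates, such as dinitrophenylated BSA or a Kdo trisaccharide. SEC can miss trace aggregates and altered monomer. The fix is fresh antibody, stabilized before freezing in single-use aliquots.

2. The frequently opened tubes have picked up another antibody, perhaps from a shared pipette or top-up buffer. A trace of IgG would be invisible on SEC. This becomes likelier if someone handles an antibody that binds those two conjugates. Replace the stocks and shared buffer, and use filter tips.

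3. The twelve share a purification history, such as a reused column or prolonged acid elution. Check the prep records, and if they cluster, purify new batches on fresh resin and neutralize immediately.

The quickest test is to split the new anti-lysozyme, keep half at 4 °C, and freeze and thaw the rest five to ten times in PBS. Run both beside the old stock at the original concentration, with any never-thawed aliquots of the twelve. If cycling creates the two signals, you have your explanation. If it doesn't, deplete the old stock on lysozyme beads, alongside blank beads. Binding that stays in the supernatant suggests a contaminant, although badly unfolded antibody could also remain. An ELISA on the two conjugates and their unconjugated carrier will save slides.

Other hits from the twelve are provisional until repeated with fresh preps, while the remaining thirteen can be assessed normally. For future stocks, use about 1 mg/mL or more in 20 mM histidine, pH 6, with 8% sucrose, and keep a working aliquot at 4 °C. If you stay with PBS, add 0.2 M trehalose or 1% BSA before the first freeze, choosing trehalose if you need A280, SEC or labeling later. Don't expect either to repair the old stocks. Keep running an identically stored anti-lysozyme, and use those two spots as your check for damage.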